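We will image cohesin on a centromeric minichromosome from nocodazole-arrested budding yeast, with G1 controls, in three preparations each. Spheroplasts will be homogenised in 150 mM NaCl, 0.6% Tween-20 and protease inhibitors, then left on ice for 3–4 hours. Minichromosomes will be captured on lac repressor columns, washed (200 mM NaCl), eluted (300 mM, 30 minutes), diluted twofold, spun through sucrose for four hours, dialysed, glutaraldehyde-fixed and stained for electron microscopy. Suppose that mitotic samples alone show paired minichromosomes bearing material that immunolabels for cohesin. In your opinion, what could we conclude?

This kind of purification was built for nucleosomal minichromosomes, and it relies on proteins staying bound through hours of dilution and moderate salt before fixation. Histones manage that, so the question is whether cohesin does too. A loosely bound pool might well be lost, but cohesive cohesin is unusually salt-resistant on closed circular DNA, which it encircles and cannot slide off. Your 200–300 mM steps are mild for it, and nocodazole arrest keeps separase inhibited. More decisively, stripping would remove signal, so it cannot explain the labelled material you suppose you see. It would only make you underestimate the amount or frequency.

The method also assumes that particles found together were together in the cell. Lac repressor bridging or glutaraldehyde could create pairs, but both act on your G1 samples too, and gradient fractions are dilute. At comparable concentrations, these are poor explanations for pairing confined to mitosis. Catenation is a fairer alternative, since it also requires replication. It could contribute to holding some pairs together, although it would not account for their cohesin label.

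I think you could conclude that cohesin remains associated with paired, most plausibly sister, minichromosomes from mitotically arrested cells, and that it forms at least part of the material you see. That supports its expected role in cohesion. The images alone would not establish the number of complexes, their topology or that cohesin is the only link. To show that it holds the pairs together, cleave an engineered Scc1 before fixation and see whether they separate.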